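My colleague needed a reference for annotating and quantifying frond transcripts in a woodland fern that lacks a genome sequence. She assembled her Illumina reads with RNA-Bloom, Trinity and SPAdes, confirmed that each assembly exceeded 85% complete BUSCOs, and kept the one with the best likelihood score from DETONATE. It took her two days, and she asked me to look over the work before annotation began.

Her choice may survive, but her two checks share a blind spot. That likelihood score, RSEM-EVAL, mainly tracks completeness, and its size penalty lets heavily duplicated or misassembled contig sets through. The BUSCO threshold cannot catch the duplication, because a gene assembled five times still counts as complete. By consulting only this score, she had tilted the contest toward Trinity and RNA-Bloom. TransRate, which prefers correctness and low duplication but forgives fragments, might well have picked SPAdes. Not every lab sees such a reversal, so she should test for it.

I asked her to run both scores with the same reads and a common 200-base cutoff. Beside them she should list complete BUSCOs and known proteins nearly spanned by a single contig, then duplicated BUSCOs and uncovered bases. Real paralogs raise duplication too, so the comparison must be between her assemblies. Among those recovering similarly many whole genes, the least redundant is a reasonable choice. Her write-up should give both rankings and explain how she settled any conflict.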